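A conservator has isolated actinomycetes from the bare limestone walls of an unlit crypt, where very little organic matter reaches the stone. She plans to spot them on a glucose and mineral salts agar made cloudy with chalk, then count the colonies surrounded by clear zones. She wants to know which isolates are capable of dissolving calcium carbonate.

A halo requires both a capable organism and a medium that brings out that capacity. A blank plate can therefore mean that either is missing. Although glucose feeds acid production, it can suppress clearing by cave Streptomyces on minimal agar, hiding most dissolvers. Whether crypt isolates behave likewise is uncertain, so sugar must be varied.

Spot every isolate on minimal agar containing 2 g/l CaCO₃ and no added sugar, and on identical agar with 5 g/l glucose. After four weeks at 28°C, count isolates clearing either plate. That count is a lower bound.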